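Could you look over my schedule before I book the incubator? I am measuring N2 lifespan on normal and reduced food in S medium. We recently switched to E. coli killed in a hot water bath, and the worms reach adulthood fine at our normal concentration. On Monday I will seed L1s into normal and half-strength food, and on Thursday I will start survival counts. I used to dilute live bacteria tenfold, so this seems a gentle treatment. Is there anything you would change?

Diluting from L1 and starting counts on a fixed date is common practice, but it assumes that both groups will mature. Heat-killed food may only just support development, and half strength could leave you with dauers on Thursday. Live bacteria can tolerate over ten times more dilution, so your earlier experience is a poor guide.

I would seed everything at normal strength. Once you see young adults, wash them and split them between the two rations.

If larval restriction is essential, postpone the booking and run a pilot. The threshold is poorly documented, and yours may differ.

1. Fix the bath temperature, heating time, storage and worm density.
2. Seed L1s at 200, 100, 75, 50 and 25 percent, alongside matching live-food cultures.
3. Record the adult fraction daily for a week. Check a sample of thin, dark, non-pumping larvae in 1 percent SDS, which dauers survive.
4. Choose rations where nearly all mature, then set dates. Repeat for each batch.

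Avoid adding peptone as insurance, since it can itself shorten life.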